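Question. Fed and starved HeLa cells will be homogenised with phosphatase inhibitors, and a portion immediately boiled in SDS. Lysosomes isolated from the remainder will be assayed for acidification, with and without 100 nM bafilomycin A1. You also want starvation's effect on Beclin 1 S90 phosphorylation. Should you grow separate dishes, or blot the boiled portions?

Model answer. One preparation supplies both an inhibitor assay and a signalling measurement. That can mislead, because living cells respond to the reagents used to study them. In intact fed cells, 100 nM bafilomycin for 3 hours raises phospho-S90, probably through reactive oxygen species, and so can make starvation look less effective.

For that to happen, the drug must reach cells before they are sampled. Here it meets only isolated lysosomes, after the protein for blotting has been denatured. The boiled portions are already drug-free, so separate dishes add nothing. Blot those portions, divide phospho-S90 by total Beclin 1, and report the starved ratio over the fed ratio.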